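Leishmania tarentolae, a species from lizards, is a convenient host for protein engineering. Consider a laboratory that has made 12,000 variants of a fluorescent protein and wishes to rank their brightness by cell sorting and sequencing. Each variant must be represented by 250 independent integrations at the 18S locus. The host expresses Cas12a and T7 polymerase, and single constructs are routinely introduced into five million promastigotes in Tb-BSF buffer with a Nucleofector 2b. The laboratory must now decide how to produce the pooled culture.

A pool of three million transfectants calls for a few densely loaded cuvettes from the Lonza Basic Parasite Nucleofector kit. Cutting the target with Cas12a raises integration about 25-fold, but the kit contributes a separate gain of roughly 20-fold over Tb-BSF, even on the same instrument and program. Repeating the routine procedure forfeits that gain and loads only a twentieth of the cells a cuvette can take.

These figures come from limited work in L. mexicana. Species differ, so the yield in L. tarentolae must be established with a one-cuvette pilot.

1. Estimate the cuvette number as variants × coverage ÷ (cells per cuvette × efficiency). Provisionally, 12,000 × 250 ÷ (10⁸ × 0.01) gives three. Purchase about twice that number.
2. For each cuvette, combine 10 µg of linearized donor with 10 µg of validated 18S crRNA template in 20 µL of water, and heat-sterilize.
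3. Collect 10⁸ cells, wash them once in Tb-BSF, and suspend them in 100 µL of kit reagent.
4. Add the DNA and deliver one X-001 pulse to the 120 µL in the supplied cuvette. Reagent, cuvette and volume should be adopted together, because their separate contributions are unknown.
5. Transfer to 20–50 mL of medium. Begin donor selection six hours later (40 µg/mL for puromycin), and continue selection for the Cas12a construct.
6. Before appreciable growth, plate a sample at several limiting dilutions under selection. Efficiency is −ln(fraction of empty wells) divided by input cells per well. Use the pilot value to revise the cuvette number, and measure it again for the full library.
7. Subculture at 10⁷ cells/mL, always transferring more than three million viable transfectants.
8. Sequence the pool alongside the plasmid library to confirm that the variants are represented.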